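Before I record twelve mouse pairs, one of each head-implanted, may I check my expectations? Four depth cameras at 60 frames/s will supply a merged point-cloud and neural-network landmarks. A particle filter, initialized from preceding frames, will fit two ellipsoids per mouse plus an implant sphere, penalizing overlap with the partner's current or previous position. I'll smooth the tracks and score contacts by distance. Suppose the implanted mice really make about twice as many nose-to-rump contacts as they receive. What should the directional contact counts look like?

Directional counts depend on knowing which mouse is which and which end of each is the nose. The main risk is that a wrong fit during close contact could be carried forward, because each frame starts from the preceding ones. An identity swap would then credit a contact to the wrong animal.

Several features work against this. At 60 frames/s, a mouse moving at roughly 20 cm/s travels only about 3 mm between frames, far less than the separation of the body centers. Four views limit occlusion, the overlap penalties discourage the models from merging or trading places, and landmarks distinguish nose from tail. The implant also supplies fresh evidence of identity whenever it is visible, so mistakes need not persist. Nose-to-rump contact is a relatively easy arrangement because the bodies usually lie end to end.

The error needed to hide the effect is large. With true counts of 100 made and 50 received, reversing 5% of events gives about 98 and 52, a ratio near 1.9. Even reversing 10% gives 95 and 55, or about 1.7. Erasing the difference would require nearly random identity assignment, which is implausible here.

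The implant could also shift the fitted nose position, making the distance threshold easier to cross in one direction. Modeling it as a separate sphere largely prevents this, and a residual offset of a few millimeters would mostly alter when a bout starts and ends. It should have little effect on whether the bout is counted.

The counts should therefore show about twice as many nose-to-rump contacts from implanted mice to their partners as in the reverse direction, or roughly two thirds of the total. Individual pairs will scatter around this, and occasional tracking errors may pull the ratio slightly below two.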